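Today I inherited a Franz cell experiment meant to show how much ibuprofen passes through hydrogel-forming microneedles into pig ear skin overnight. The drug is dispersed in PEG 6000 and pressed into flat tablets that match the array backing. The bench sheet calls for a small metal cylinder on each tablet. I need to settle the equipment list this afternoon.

Rejecting the cylinder because I saw "PEG" would be a mistake. The trouble I remember concerns liquid donors, such as PEG 400, where a loose flow-through weight can let needles slip out before skin moisture swells them. That calls for an open grid clamped above a spacer. My PEG 6000 tablets are solid, so the cylinder bears on the array through the tablet, and nothing needs to flow past it. I am keeping the ordinary weights and running the bench sheet as written.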